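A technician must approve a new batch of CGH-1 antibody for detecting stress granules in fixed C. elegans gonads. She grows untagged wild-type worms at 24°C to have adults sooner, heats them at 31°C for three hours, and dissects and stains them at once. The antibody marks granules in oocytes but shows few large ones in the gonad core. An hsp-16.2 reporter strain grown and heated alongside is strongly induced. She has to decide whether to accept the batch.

**Do these slides justify rejecting the antibody?**

No. Worms grown at 24°C seldom make large core granules when heated, with or without a fluorescent tag, so there may have been little to stain. Oocyte granules and reporter induction both survive warm rearing, and neither shows that the core responded.

**How should she prepare a fair test?**

She should keep fresh worms fed at a measured 20°C from hatching, select mid-L4s, and give them another 18–20 hours there. Sealed, seeded plates then spend three hours in a 31°C water bath while controls remain at 20°C. She should fix immediately, since granules fade within about four hours, and stain with both the old and new batches.

**What result would support acceptance?**

Both batches should reveal large core granules in the great majority of heated gonads and almost no controls, disregarding oocytes and perinuclear P granules. Evidence for the temperature effect comes from one laboratory, but she can check it by also staining heated, warm-grown worms with the trusted batch.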